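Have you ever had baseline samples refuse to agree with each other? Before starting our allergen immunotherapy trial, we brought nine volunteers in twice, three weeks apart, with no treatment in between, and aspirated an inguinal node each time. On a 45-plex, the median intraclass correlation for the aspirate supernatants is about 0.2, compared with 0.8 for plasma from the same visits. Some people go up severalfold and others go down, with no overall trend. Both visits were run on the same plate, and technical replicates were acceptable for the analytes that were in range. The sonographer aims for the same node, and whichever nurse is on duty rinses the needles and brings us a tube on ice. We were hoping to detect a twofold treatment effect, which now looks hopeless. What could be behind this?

My best bet is inconsistent yield and dilution, starting with which rinse is in that tube. Each aspirate yields a tiny, variable amount of node fluid, and nurses may bring different passes, flushes or volumes. Without suction, the first pass can be weaker and more erratic than the second, and later flushes hold less protein, so choosing the clearest tube can backfire. Your plasma and replicates largely clear the assay.

To check, plot each person's log ratio between visits for every analyte that is comfortably in range. If most move together by a similar factor, dilution or yield is responsible. Centre each sample on its median log concentration, or adjust for total protein, and recalculate the ICCs. Leave out analytes near the detection limit, which could themselves be dragging the median down. Also ask each nurse to demonstrate their rinse and which tube they bring.

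If analytes move separately, look next at blood contamination (check haemoglobin and compare with plasma diluted 1:100), then cell leakage during processing delays (check LDH and time to spin). Sampling a different node or region, and real fluctuation, would account for what remains.

For the trial, supply tubes prefilled with 500 µL of buffer and labelled by pass and flush, fix the gauge and rinse count, make two passes without suction, and spin cold within 30 minutes. Assay the second pass's first flush, even if pink. Saved ultrasound images will help you return to the same cortex.

I wouldn't give up on twofold yet. Repeat the paired visits in a few volunteers, assaying both first flushes since the second pass's advantage is uncertain in inguinal nodes, and calculate power from the within-person SD. At one log2 unit, comparing changes between arms needs about 33 people per arm for 80% power on one prespecified endpoint, while halving that SD brings it to about nine.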